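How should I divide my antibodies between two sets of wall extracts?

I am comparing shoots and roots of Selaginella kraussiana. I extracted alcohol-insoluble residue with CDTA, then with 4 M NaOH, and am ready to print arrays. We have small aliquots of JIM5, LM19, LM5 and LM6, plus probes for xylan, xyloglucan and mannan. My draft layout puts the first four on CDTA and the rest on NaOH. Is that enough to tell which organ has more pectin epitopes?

Best answer: Move all four pectin antibodies to the NaOH extract. Selaginella is a spikemoss, and spikemosses release their homogalacturonan, galactan and arabinan epitopes mainly in alkali, for reasons still unknown. Your layout suits many plants, but here it could make both organs look almost free of pectin.

Include JIM5 in that move. It prefers partially methyl-esterified homogalacturonan, and alkali removes esters, yet it can still detect homogalacturonan extracted with 4 M NaOH.

1. Probe NaOH with JIM5, LM19, LM5 and LM6 first, then cover CDTA as stocks allow. JIM5 results after alkali vary between labs, so use LM19, which binds unesterified homogalacturonan, to see whether it misses anything.
2. Pilot the whole panel on both extracts of each organ before dropping combinations. The evidence is semi-quantitative and rests mostly on one species. Expect the three hemicellulose probes to need only NaOH.
3. Calculate each antibody's alkali share as NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots that represent equal starting wall mass. Omit an extract only if it consistently contributes next to nothing.
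4. Check any surprising signal by pretreating arrays with increasing doses of an enzyme specific for that polymer, alongside buffer controls. Genuine binding should weaken or vanish.
5. Before describing either organ as low in pectin, measure sugars in the starting walls, both extracts and the final residue. Much of the wall can remain unextracted, and longer incubation will not cure that. Immunolabeling sections can show pectin that extraction misses.

When you compare the organs, report relative epitope signals. The alkali share is not a mass fraction, and binding in the NaOH extract cannot tell you how esterified the pectin was in the living plant.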